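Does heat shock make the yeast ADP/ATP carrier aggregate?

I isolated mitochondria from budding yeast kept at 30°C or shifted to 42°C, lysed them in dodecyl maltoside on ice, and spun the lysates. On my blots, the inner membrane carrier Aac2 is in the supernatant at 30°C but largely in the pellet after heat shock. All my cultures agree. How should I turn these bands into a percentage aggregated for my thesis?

Best answer: First find out whether Aac2 still pellets when you sonicate the lysate before spinning it. Mild detergent leaves behind easily dispersed material along with resistant aggregates. A membrane protein can look badly aggregated and then move mostly into the supernatant with sonication, while aggregated matrix proteins stay down. Neither agreement among cultures nor your soluble 30°C sample tells you which case you have.

1. Bring both preparations to about 1 mg/mL protein in buffered saline with protease inhibitors and 1.5% dodecyl maltoside. Leave them on ice for 30 minutes.
2. Reserve some input and halve each lysate. Give one half eight 5-second sonication pulses on ice, avoiding warmth and foam. This is the decisive step, and it must happen in the detergent, before the spin. Sonicating a pellet in urea won't answer the question.
3. Spin all tubes at 20,000 × g for 15 minutes at 4°C and save the supernatants.
4. Wash the pellets twice with PBS. Shake each vigorously for an hour in its original lysate volume of buffered 8 M urea with 1% SDS.
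5. Blot equal volumes and calculate pellet/(pellet + supernatant). Confirm that the fractions add up to the input, and report total Aac2 separately.

Choose a power that leaves a known heat-aggregating protein in the 42°C pellet while extracting a soluble matrix protein and an unaffected membrane protein. Sod2 and porin are candidates. If unsure, add pulses until the Aac2 share plateaus with those controls holding.

A heat-induced excess that survives supports aggregation. If it disappears while the known aggregate remains, write "detergent-insoluble but sonication-sensitive." That could mean loose aggregates or poorly extracted membranes, so show both halves and don't claim normal folding. The evidence behind this approach covers very few proteins, and your paired tubes are the test of how Aac2 behaves.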